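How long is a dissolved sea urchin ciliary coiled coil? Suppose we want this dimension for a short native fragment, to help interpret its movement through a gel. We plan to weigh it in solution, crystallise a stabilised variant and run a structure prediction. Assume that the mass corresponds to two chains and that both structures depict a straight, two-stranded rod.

Record small-angle X-ray scattering from the native sequence itself, since the variant is another molecule. Zero-angle intensity reflects mass, hence only chain count. The angular falloff encodes internal distances, whose maximum gives length.

For a rod, intensity I at scattering vector magnitude q follows I ∝ exp(−q²Rc²/2)/q. Plotting ln(qI) against q² therefore gives the cross-sectional radius, Rc = √(−2 × slope). Empirically, two helices give 8–9 Å and four give 10–14 Å.

Extended models overstate the wild-type human TEX12 core's length up to twofold despite correct chain counts. That remains only a possibility here, so adopt the rod only if length, Rc and the full curve match.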